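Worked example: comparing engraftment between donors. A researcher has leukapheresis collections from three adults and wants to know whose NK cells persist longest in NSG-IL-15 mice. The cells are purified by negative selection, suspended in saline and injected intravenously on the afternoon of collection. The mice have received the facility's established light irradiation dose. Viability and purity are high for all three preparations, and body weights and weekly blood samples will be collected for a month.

The usual first choice is to inject equal viable doses and compare weekly human CD45-positive, CD56-positive counts, and here that is correct. Acute, donor-dependent weight loss is a concern when NK cells come directly from feeder and cytokine expansion. Such cells may benefit from washing and two to four cytokine-free days, although results vary between labs and need a local pilot. These cells, however, are injected on the day of collection and have never been stimulated in culture. They have no expansion-induced activation to lose. Proceed as planned, checking tolerance with routine daily weights.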